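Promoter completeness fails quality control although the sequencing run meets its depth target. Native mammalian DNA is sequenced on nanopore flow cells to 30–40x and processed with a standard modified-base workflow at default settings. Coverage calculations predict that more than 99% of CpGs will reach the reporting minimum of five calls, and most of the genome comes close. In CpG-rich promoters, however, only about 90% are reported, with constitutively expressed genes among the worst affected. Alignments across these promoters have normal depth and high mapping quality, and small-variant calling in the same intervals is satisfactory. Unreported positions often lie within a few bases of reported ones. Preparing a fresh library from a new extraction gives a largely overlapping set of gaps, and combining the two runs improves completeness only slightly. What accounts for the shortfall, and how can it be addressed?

The likeliest cause is confidence filtering of the modification calls. By default, modkit discards roughly the least confident 10% of calls, using a threshold estimated across the sample. Those losses are uneven, probably because confidence depends on sequence context and closely spaced CpGs influence each other's signal. Some sites in dense, unmethylated promoters, typical of housekeeping genes, can therefore lose most of their calls.

The reporting minimum counts only passing calls, whereas the coverage prediction counts reads. This explains the normal alignments and variants, and because the same contexts fail each time, more sequencing helps little.

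1. Confirm it by rerunning a few affected promoters with modkit pileup --no-filtering. If the gaps fill, filtering is responsible. In the original bedMethyl, expect high Nfail and low Nvalid_cov, although sites with no passing calls may be absent altogether. High Nnocall, Ndiff or Ndelete would instead point to local basecalling errors or variants. Then count the fraction of sites with at least five calls before filtering but fewer afterwards, separately for CpG-rich and CpG-poor promoters. Use this, plus ordinary low-depth losses, to predict completeness, and remeasure when the model or chemistry changes.

2. Check that strands are pooled, using --cpg --combine-strands with the reference, since each strand otherwise has only 15 to 20 reads to start with.

3. Set an explicit --filter-threshold. Read the automatic value from the log, try a few lower ones, such as 0.7 and 0.6, and keep the strictest that restores completeness. If mainly unmethylated calls fail, separate canonical and modified thresholds are an option, but they can shift the methylation estimate.

4. Validate the choice against unmethylated and fully methylated controls, or matched EM-seq data, examining recovered sites separately because their calls are less certain. Then fix the settings across all samples.

5. If accuracy suffers, basecall a subset of the raw data again with the current super-accuracy and matching modification models, or try another methylation caller. For persistent gaps, report methylation pooled across each promoter, or use targeted EM-seq or bisulfite sequencing where individual CpGs matter.

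Treat existing promoter averages cautiously in the meantime. Preferential loss of unmethylated sites may inflate them, particularly in shallower samples, so compare samples on a shared set of CpGs. Reported sites that lost more than the genome-wide share of calls can also be less reliable, so check that your conclusions hold without them.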